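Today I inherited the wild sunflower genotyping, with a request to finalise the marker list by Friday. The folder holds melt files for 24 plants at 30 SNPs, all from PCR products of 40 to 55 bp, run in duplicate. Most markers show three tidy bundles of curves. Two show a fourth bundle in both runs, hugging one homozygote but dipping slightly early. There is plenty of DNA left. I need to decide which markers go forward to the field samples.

Primers make up most of these products, so hidden variation will usually fall beneath them. Even a 5' mismatch might handicap one allele and push a heterozygote toward the matched allele's homozygote. I therefore can't lump the fourth bundles with their neighbours. That mechanism isn't firmly established, so I'll check by sequencing about 500 bp with outer primers from an odd plant, a normal heterozygote and a homozygote per marker. Those calls stay blank meanwhile. If either primer site varies anywhere along its length, I'll replace the assay.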